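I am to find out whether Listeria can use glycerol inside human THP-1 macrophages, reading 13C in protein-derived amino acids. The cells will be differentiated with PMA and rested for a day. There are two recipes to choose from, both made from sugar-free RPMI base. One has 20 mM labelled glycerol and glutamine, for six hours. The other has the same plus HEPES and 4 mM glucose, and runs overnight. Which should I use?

Overnight would suit my timetable. But I am really feeding the host and hoping that it passes the label along, and the second recipe gives it a choice of food. Cells with a choice often take the easier fuel and leave the other outside. Whatever lives within them would never see it.

So the THP-1 cells might live on glucose while my glycerol stays in the dish, and I would write down "no glycerol use" for a delivery failure. Is 4 mM too little to matter? I can't assume so. In J774A.1 cells, 2.5 mM can wipe out labelling of both the macrophages and their Listeria, with no sign of ill health. That is probably an uptake effect, but the threshold is unknown, and human cells may differ.

I'll take the short recipe. The cells will have glucose until infection, then a wash, then glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine, including at every later change. On the first run I'll add glucose to a few tracer wells, and compare host and bacterial labelling, viability and colony counts. That should tell me whether THP-1 cells have the same problem. I'll start early enough to harvest at about six hours, because keeping the withdrawal short is how I protect the host.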